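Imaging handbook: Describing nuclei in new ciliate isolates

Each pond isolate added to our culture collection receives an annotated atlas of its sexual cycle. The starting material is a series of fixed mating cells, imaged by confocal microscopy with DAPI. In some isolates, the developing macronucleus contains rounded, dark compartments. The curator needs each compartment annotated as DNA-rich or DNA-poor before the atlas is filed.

1. Leave dark compartments unclassified until you have an independent kind of DNA label. Tetrahymena heterochromatin bodies are also dark with DAPI, but react intensely with anti-DNA antibody and probably concentrate DNA. That evidence is qualitative and may not extend to your isolate.
2. Stain with a sequence-independent antibody against double-stranded DNA. A second dye is insufficient, because the Tetrahymena effect is unexplained and could affect it too.
3. Adjust permeabilization and dilution until contrast stabilizes, since poor access can imitate depletion.
4. Establish specificity. Signal should withstand RNase but disappear after DNase or omission of the primary.
5. Outline compartments, preferably with a protein marker so that DNA staining does not bias selection. For each DNA label, subtract background and divide the compartment mean by the nucleoplasm mean.
6. Add FISH if an eliminated repeat is known, to confirm its presence independently.
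7. Record antibody-bright compartments as "probably DNA-rich," giving both ratios as relative staining. Record those dim with both labels as "probably DNA-poor," since some structures, including nucleoli, really contain little DNA.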